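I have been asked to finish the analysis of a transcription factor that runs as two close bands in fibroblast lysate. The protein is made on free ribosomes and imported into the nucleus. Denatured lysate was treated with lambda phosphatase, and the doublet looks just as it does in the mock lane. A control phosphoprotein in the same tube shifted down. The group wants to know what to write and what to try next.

Do I need another digest first? I would if this protein carried N-glycans, because they can hide a phosphate-dependent gap even when the control shifts. I would then compare PNGase F alone with PNGase F followed by phosphatase. But this factor never enters the secretory pathway, so it has no N-glycans to remove, and the ordinary reading stands. I will write that phosphatase did not change the doublet, which makes phosphorylation a less likely cause, although resistant phosphate remains possible. Next I will look into alternative start sites and cleavage.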